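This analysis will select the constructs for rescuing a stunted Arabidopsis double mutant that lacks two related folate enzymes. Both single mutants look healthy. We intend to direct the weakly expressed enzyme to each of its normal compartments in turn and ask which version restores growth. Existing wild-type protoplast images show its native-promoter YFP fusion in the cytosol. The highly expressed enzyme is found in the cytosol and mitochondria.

The construct list will remain open until we have imaged the native-promoter fusion in the abundant paralog's verified knockout beside wild type, using identical settings and a mitochondrial marker. That paralog could conceal a mitochondrial pool even from sensitive imaging, leaving our rescue series incomplete. A strong-promoter fusion in wild type will provide a second test. If both tests label mitochondria, we will add a mitochondria-directed construct. Labeling only after overexpression will count as possible mistargeting. Because this approach has little precedent, we will also consult wild-type mitochondrial proteomics.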